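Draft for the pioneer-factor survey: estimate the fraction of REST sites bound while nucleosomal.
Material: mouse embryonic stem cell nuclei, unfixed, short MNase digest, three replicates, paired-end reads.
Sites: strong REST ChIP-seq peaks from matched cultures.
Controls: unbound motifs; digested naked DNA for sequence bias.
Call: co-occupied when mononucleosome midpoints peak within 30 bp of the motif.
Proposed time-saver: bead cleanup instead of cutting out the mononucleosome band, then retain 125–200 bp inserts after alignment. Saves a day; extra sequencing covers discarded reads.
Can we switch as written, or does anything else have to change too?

Cutting a band from a gel of purified DNA selects fragments by length, and paired-end alignment supplies the same information more precisely. A bead cleanup that retains short DNA will recover the 125–200 bp range, while the extra sequencing pays for unwanted inserts. Little is therefore lost with the gel.

Neither method, however, identifies what protected a fragment. REST binds a long motif and recruits large corepressor complexes. After a short digest, such an assembly, with some incompletely trimmed flanking DNA, could leave fragments of nucleosomal length, although laboratories report differing results on this point. Their midpoints would lie near the motif, exactly where the draft calls co-occupancy. Naked DNA controls for sequence preference but contains no protein, and unbound motifs lack the very complex in question. Three replicates would simply reproduce the ambiguity.

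Even a true nucleosome would not establish simultaneous binding. A site could carry REST in some cells and a nucleosome in others, giving both a ChIP-seq peak and a centred MNase peak. Choosing strong peaks from matched cultures reduces this risk, but strong enrichment does not mean complete occupancy. In unfixed nuclei, REST could also dissociate during handling. These effects could inflate the reported fraction and make a factor that competes with nucleosomes look like one that binds them.

Narrowing the size window cannot resolve this, and a histone pulldown alone would leave the mixed-population explanation open. The call needs evidence of REST and histone on the same fragment. Sequential immunoprecipitation of the digest, first for REST and then for H3, provides that, with a parallel IgG second step defining background. Sites whose motif-centred, mononucleosome-length fragments are enriched through both steps would count as co-occupied. Sites recovered with REST but not H3 would not count, and those with poor REST recovery would remain unresolved, since native complexes can fall apart.

Switch to beads and computational size selection, but make the co-occupancy call depend on the sequential pulldown, reporting the fraction among sites where REST was adequately recovered.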